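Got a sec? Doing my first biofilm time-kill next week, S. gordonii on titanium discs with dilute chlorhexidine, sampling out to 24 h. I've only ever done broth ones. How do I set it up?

The main change from broth is that sampling is destructive, so you need separate discs for every time point. I'd use three per condition per time, across three independent runs.

- Grow biofilms on sterile discs in 24-well plates, using 1 ml of about 10^7 CFU/ml in BHI for 24 h at 37 °C in 5% CO2. Precoat with sterile saliva if oral realism matters.
- Dip in PBS and move to fresh wells containing chlorhexidine or vehicle. Pilot 0.002, 0.01 and 0.05% in dilute medium, checking for precipitation and control survival.
- Sample at 0, 1, 4, 8 and 24 h, with untreated discs each time. Add 5 minutes for higher doses.
- Transfer each disc straight into 1 to 2 ml of Dey-Engley neutralising broth, because bound chlorhexidine keeps killing. Confirm beforehand that a small inoculum survives in neutraliser containing a treated sterile disc.
- Vortex for 30 seconds, bath sonicate for 5 minutes and vortex again. Check microscopically for chains and clumps.
- Plate tenfold dilutions, plus undiluted suspension, and count at 48 h. Report log CFU per disc with your detection limit.

To model a mouthrinse, expose for one minute instead, rinse and follow regrowth in fresh medium. Either way, mark the undersides so discs stay biofilm side up.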